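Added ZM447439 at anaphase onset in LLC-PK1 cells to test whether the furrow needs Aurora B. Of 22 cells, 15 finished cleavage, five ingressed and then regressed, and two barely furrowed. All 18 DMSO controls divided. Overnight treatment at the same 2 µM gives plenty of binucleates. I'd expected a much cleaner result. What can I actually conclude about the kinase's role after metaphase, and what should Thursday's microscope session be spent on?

Your data support a role for Aurora B after metaphase in completing cleavage: 7 of 22 treated cells failed, against none of 18 controls (Fisher's exact p of about 0.01). They don't show that furrow initiation is independent of it, because the 15 successes may have been inhibited too little or too late. Furrowing starts within minutes of anaphase onset, while the drug is still getting in. Overnight binucleates show that the compound is active, but not how fast it acts, and they include the effects of earlier mitotic errors.

I'd spend Thursday finding out whether faster, stronger inhibition gives a cleaner result.

- Beforehand, plot outcome against the delay from drug addition to furrowing in your existing movies. Failures among cells with the longest exposure would support a timing explanation.
- Improve delivery by adding an equal volume of warm medium containing twice the final concentration. A small drop of stock mixes unevenly.
- Compare 2 and 10 µM at anaphase onset with matched DMSO, aiming for about ten cells each and imaging every 20 to 30 seconds. Use a fresh dish for every addition.
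- Fix parallel coverslips 2, 5 and 10 minutes after addition and stain for phospho-histone H3 Ser10. Score prometaphase and metaphase cells, since the signal falls naturally during mitotic exit. This is only a proxy for midzone activity, but it reveals slow inhibition.
- Follow cells for at least an hour, ideally two, because apparently finished furrows can reopen. Note any chromatin bridges, which can themselves cause regression.

If 10 µM makes most cells fail, incomplete inhibition was the likely explanation. Confirm that with AZD1152-HQPA at 0.5 to 1 µM, since ZM447439 loses selectivity at higher doses. If results stay mixed, add drug in late metaphase, once all chromosomes have aligned, accepting that this also affects anaphase entry. Consistent ingression followed by regression despite verified inhibition would suggest that completion needs more Aurora B activity than initiation does.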